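A neuropathologist would naturally assume that a protocol suited to human amyloid plaques also suits mouse ones. However, paraformaldehyde followed by formic acid can leave mouse plaques looking diffuse, possibly because they are less firmly fixed. More generally, a treatment that sturdy material tolerates may reshape a frailer specimen.

Exercise.

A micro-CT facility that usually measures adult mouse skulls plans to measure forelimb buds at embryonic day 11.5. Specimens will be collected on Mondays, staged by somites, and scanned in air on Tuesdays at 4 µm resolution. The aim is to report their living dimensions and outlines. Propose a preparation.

Solution. Waiting overnight requires preservation, which can alter yielding tissue. Skulls correspond to the tolerant human plaques, and buds to the vulnerable mouse ones. We should suspect that the buds will contract, understating growth.

Heads a day younger can shrink linearly by 26–27% in Bouin's, more than the 10–20% often assumed, so their sizes need dividing by about 0.735. Formaldehyde–glutaraldehyde limits the loss to 2–8%, though shape may still change in air. These figures are not reproduced everywhere and need testing for limbs.

Try 4% formaldehyde with 5% glutaraldehyde overnight, then an hour of iodinated contrast. Landmark photographs of submerged buds taken fresh, after fixation and after scanning. Use the retained fraction as the divisor, and compare outlines separately, because rescaling cannot repair them.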